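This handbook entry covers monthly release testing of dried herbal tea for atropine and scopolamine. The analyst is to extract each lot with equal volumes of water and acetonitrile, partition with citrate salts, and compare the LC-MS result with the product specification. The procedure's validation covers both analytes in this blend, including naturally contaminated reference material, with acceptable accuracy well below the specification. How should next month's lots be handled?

1. Follow the procedure as written, water included, because it is already shown to be accurate and sensitive enough for this blend and these analytes.
2. Reserve water-free extraction for developing new methods. There it is the starting point, since wetting at this ratio in a citrate extraction reduces peaks from tropane spikes in herbal tea. Smaller peaks alone do not make validated results wrong.
3. Run the usual blanks and controls to confirm normal performance. When they pass, release the lots that meet the specification.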